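A step that keeps only part of a sample changes its composition whenever some ingredients are easier to keep than others.

Chemists remove fat from tissue extracts by shaking them with hexane and watery methanol, then discarding the hexane. Lipids called ceramides partly leave with it while phospholipids stay, so the tissue looks poor in ceramides.

Microbiologists picking Campylobacter colonies grown from chicken gut can collect just one type while another is equally common, possibly because some types form more distinct colonies. Both groups end up describing what their method retained.

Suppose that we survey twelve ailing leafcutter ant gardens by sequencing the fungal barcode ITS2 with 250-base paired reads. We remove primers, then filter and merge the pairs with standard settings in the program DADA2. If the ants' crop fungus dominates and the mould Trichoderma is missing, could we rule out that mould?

Here, too, something is thrown away before counting. The software's rejects correspond to the hexane, and its merged pairs to the picked colonies. Any fungus whose reads are consistently poor will shrink, inflating the rest, so a mouldy garden could look clean.

For reasons still unconfirmed, Trichoderma's forward reads can collapse in quality around base 125. They then fail filtering or merging, which can erase the genus even where it dominates. Its absence from the table therefore settles nothing.

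Unlike discarded solvent, these reads remain available. Before filtering, run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20, which cuts each read where its average quality over five bases drops below 20. Filter and merge again, check what share of each sample's raw pairs survives, and compare Trichoderma counts with and without trimming.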